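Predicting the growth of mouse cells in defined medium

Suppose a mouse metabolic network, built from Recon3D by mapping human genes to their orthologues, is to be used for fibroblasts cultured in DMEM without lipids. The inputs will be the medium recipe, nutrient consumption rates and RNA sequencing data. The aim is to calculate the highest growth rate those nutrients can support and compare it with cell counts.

Setting the exchange bounds alone may leave the network feeding on lipid through a sink. This happens in human Recon3D 3.01, where a default triglyceride source conceals an inability to make the generic acyl groups Rtotal, Rtotal2 and Rtotal3. A derived model needs a short test to see whether it shares the gap.

Leave out expression limits, close sinks and demands, allow uptake only of medium components and oxygen, and maximise biomass. If the model grows, it needs no patch. If it does not, temporarily open the triglyceride source alone. Continued failure means you should look for another missing nutrient or blocked precursor.

If triglyceride restores growth, close the source again and try adding this reaction, whose equal shares are assumed:

1 stearoyl-CoA + 1 palmitoyl-CoA + 1 oleoyl-CoA + 1 octadecadienoyl-CoA ↔ 4 Rtotal-CoA

Join the three Rtotal forms with reversible reactions. Verify that the network makes each donor, including the chosen octadecadienoyl isomer, because one blocked donor stops the whole reaction. Once the model grows on the medium, and makes neither ATP nor carbon with all uptake closed, add the fibroblast expression data.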